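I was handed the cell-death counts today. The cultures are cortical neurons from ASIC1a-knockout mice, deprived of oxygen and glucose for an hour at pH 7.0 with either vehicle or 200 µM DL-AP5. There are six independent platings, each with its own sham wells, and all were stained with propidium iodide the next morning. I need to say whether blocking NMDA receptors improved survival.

Racemic AP5 at pH 7.0 makes me pause, because its L-isomer potentiates ASIC1a. Even clean blockers can raise glutamate during deprivation and worsen death through that channel. With wild-type neurons, I would ask for pure D-AP5 and an ASIC inhibition arm.

These neurons have no ASIC1a, though, so neither route can operate, and the usual comparison stands. I will subtract the dead fraction with drug from that with vehicle in each plating, check that the shams were healthy, and report the mean paired difference with its confidence interval.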